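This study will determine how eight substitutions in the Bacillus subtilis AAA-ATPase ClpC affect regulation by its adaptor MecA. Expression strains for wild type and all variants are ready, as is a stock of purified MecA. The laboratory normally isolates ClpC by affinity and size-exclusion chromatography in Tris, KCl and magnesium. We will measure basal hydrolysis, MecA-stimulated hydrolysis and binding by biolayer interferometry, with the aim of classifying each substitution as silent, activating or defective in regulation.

**Design.** Every classification will require two kinds of preparation. Each cell harvest, including wild type, will be divided before lysis. One portion will be purified without added nucleotide, and the other with 1 mM ADP in all buffers through the final column. Magnesium and other components will be identical, and the pairs will be repeated from independent cultures.

A single shared protocol is insufficient because variants can differ in their response to nucleotide during purification. It may produce an apparent loss of function or mask a defect, even if ATP is added shortly before measurement. Evidence for this is limited to one enzyme and one ADP concentration, so we will first pilot both conditions with ClpC.

**Measurements.** We will record yields and use a Bradford assay to avoid ultraviolet interference from ADP. Free ADP carryover equals buffer concentration divided by dilution factor. Our fortyfold dilution will leave 25 µM, and all other reactions will be supplemented to match.

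Specific activity will be measured without MecA and at saturation. Both rates will accompany the stimulated-to-basal ratio, which can fall simply because basal activity rises. Binding assays will use equal ATP concentrations in sample, baseline and dissociation buffers. Dissociation will be examined for failure to release.

**Decision rules.** Each variant will be compared with wild type from the same purification condition.

- A change found in both conditions will be attributed to the substitution with greater confidence.
- A change found in only one will be reported as dependent on preparation, with both results shown.
- Binding in either condition will establish that the variant can bind.
- A variant will be called silent in these assays only if it matches wild type in both.

**Follow-up.** We will not assume that either preparation reflects the cellular state. Discordant variants will be checked for MecA-dependent function in cells, and their folding, assembly and bound nucleotide will be measured before any mechanism is proposed.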